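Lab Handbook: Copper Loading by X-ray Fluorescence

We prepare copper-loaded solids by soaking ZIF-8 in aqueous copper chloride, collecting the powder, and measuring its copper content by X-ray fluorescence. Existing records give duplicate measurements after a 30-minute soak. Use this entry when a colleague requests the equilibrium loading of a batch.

1. Soak separate portions for times spread from 5 to 120 minutes, plus 6 and 24 hours, because ZIF-8 can transform and lose captured copper.
2. Promptly filter, dry, weigh and measure each. Calculate copper fraction × recovered mass ÷ starting mass, since the solid's mass can change.
3. Plot loading against time and report where successive late values agree. This can be roughly a quarter below even well-duplicated half-hour values.
4. Check for a decline whenever conditions change, because other laboratories' experience is mixed.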